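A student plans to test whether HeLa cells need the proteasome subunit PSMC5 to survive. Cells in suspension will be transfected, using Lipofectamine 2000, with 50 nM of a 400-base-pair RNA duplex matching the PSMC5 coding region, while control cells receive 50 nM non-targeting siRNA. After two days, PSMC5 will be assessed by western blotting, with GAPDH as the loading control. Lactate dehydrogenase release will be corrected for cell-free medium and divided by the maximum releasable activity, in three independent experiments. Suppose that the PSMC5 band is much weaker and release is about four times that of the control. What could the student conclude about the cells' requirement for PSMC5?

My first thought is that losing an essential proteasome ATPase ought to kill cells, but I need to check what else each treatment does. Suspension handling and Lipofectamine can both damage membranes, though both groups experience them. The medium correction handles serum lactate dehydrogenase, and dividing by maximum release allows for cell number. The RNAs, however, are very different materials.

A 400-base-pair duplex delivered into HeLa cytoplasm looks like a viral replication product. Duplexes longer than about 30 base pairs activate PKR, and one this long can also engage RIG-I-like receptors and the OAS–RNase L pathway. The consequences are translational arrest, RNA degradation, interferon signalling and apoptosis, whatever the sequence. A short control siRNA largely escapes these sensors. At 50 nM, I estimate roughly 13 µg/ml of long duplex against 0.7 µg/ml of siRNA, so the lipid complexes are mismatched too. That dose is well above what these sensors need and could readily explain the entire fourfold release.

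Could small RNAs diced from the duplex silence unintended genes? They could, but each would be a small part of a mixed pool, so I rank that far below the response to length. Nor does the weaker band settle matters. Some real silencing may occur, but translational shutdown and cell death can also lower PSMC5 relative to abundant, long-lived GAPDH.

I would conclude only that this duplex is toxic, most likely through innate sensing of double-stranded RNA. PSMC5 is probably essential, but this experiment cannot show it. The student should use two or three independent 21-nucleotide PSMC5 siRNAs against a matched control, ideally with rescue by siRNA-resistant PSMC5. An unrelated 400-base-pair duplex at the same dose would expose the artefact, and I expect it would kill the cells too, with increased PKR and eIF2α phosphorylation.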